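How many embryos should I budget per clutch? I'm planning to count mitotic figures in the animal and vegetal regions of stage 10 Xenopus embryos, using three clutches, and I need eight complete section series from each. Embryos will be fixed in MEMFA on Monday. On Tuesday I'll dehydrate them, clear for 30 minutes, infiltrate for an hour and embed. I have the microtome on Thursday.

Your number depends on how many series survive, and that depends on a rapid solvent swap in a very dense specimen. Where packing slows the swap, failures collect in the same region of every sample. Extra replicates just repeat that loss.

Here the vulnerable region is the vegetal yolk, probably because residual alcohol keeps the paraffin out. The mechanism is untested, but if yolk drops from the sections, you will miss vegetal mitoses and exaggerate any animal excess. Discarding damaged series could leave you well short of eight.

So settle the processing before the sample size. Yolky Xenopus embryos are reported to section better after overnight xylene, whatever the usual advice about brittleness, and your week has room for it. Put them in 70% ethanol on Monday for 24 hours. On Tuesday, give an hour each of absolute ethanol and isopropanol, then start 12–16 hours of pure xylene that evening. On Wednesday, infiltrate for one hour at 65°C and embed. No success rate is available, so run spare embryos this way first, and divide eight by the fraction that give complete series.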